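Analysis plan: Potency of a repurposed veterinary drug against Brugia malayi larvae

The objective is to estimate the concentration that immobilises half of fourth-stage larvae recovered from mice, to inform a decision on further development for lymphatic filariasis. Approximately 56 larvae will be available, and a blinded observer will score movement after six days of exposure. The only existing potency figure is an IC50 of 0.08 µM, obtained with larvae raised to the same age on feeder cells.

Dose range. Eight larvae will be assigned to each of vehicle, 0.08, 0.8, 4, 12, 40 and 80 µM, reaching 1,000 times the existing IC50. A range centred on 0.08 µM could yield no response, because culture can produce motile but underdeveloped larvae that overstate potency. In heartworm, the difference can be about two orders of magnitude. That evidence is narrow, so no conversion factor will be assumed.

Exposure. Solubility in complete medium will be checked in advance and will cap the range. Concentrations will be stated as nominal, with vehicle matched to the greatest solvent content.

Comparator. Feeder-cell larvae will be tested concurrently, with additional lower doses. Body length and completion of moulting will be recorded for both sources.

Estimation. For each source, percentage immotile at concentration C will be modelled as bottom + (top − bottom) × C/(IC50 + C). The shift will be the mouse-reared IC50 divided by the cultured IC50. Curves that never attain 50% will yield lower bounds only, and estimates lacking an upper plateau will be flagged as approximate.

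Interpretation. Weak paralysis alone will not be taken to exclude efficacy in animals.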